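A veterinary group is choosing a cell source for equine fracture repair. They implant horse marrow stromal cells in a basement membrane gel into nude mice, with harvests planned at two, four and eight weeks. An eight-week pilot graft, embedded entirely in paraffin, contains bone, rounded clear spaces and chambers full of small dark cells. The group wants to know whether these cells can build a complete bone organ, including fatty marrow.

Test the clear spaces for perilipin and lipid before counting any as fat, because retained gel can look just like adipocytes on H&E.

**1. How can the group run these tests?**
Perilipin staining works on the pilot block. Its lipid has been extracted, however, so Oil Red O requires frozen tissue reserved from the coming harvests. Known adipose tissue should go through each procedure too, or a failed stain could pass for absence of fat.

**2. How should they interpret the staining?**
A perilipin-positive border, supported by lipid staining, identifies an adipocyte. Spaces lacking both are probably gel, although that is an inference by exclusion. Some ossicles contain real fat, and finding none would not prove that horse cells cannot make it.

**3. What would show that the chambers hold more than inflammation?**
They should contain sinusoids, megakaryocytes and precursors of several blood lineages. Across harvests, flow cytometry of fresh grafts should show inflammation receding while mouse lineage-negative, Sca-1-positive, c-Kit-positive progenitors persist. This supports "marrow-like" tissue. A functional stem cell niche requires evidence of long-term reconstitution.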